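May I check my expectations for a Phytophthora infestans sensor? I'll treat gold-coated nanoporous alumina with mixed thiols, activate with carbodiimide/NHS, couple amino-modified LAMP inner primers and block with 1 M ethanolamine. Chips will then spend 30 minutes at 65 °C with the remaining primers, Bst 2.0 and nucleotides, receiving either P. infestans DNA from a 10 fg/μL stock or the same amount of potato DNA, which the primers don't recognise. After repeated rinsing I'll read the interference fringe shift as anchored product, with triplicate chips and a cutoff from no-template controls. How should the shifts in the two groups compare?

The fringe shift reports a change in optical thickness, so any material retained in the pores could contribute. Polymerase, primers and input DNA might survive rinsing, but the first two are shared with the no-template controls, and femtograms of potato DNA are far too little to register directly. To erase the contrast, this background would have to vary by as much as the amplified signal, which is unlikely on blocked, repeatedly rinsed chips. Any thiol loss at 65 °C is similarly shared.

Trapped solution-phase product could also mimic anchored product. However, substantial product should form only when the target is present, so trapping would add to the positive signal without raising the potato signal. It affects the claim that all the DNA is covalently anchored, but leaves the comparison intact.

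Template supply also deserves a check. Ten femtograms is roughly 0.04 of a haploid P. infestans genome, so a few microlitres of genomic stock would usually lack a single-copy target. A high-copy target such as ribosomal DNA, usual for assays at this level, should supply several to tens of copies, although chips may then vary in signal.

With such a target, the P. infestans chips should show a clearly larger shift towards longer wavelengths, exceeding the cutoff as amplified DNA raises the refractive index within the pores. The potato chips should remain near the no-template controls and below the cutoff, though their raw shifts need not be zero.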